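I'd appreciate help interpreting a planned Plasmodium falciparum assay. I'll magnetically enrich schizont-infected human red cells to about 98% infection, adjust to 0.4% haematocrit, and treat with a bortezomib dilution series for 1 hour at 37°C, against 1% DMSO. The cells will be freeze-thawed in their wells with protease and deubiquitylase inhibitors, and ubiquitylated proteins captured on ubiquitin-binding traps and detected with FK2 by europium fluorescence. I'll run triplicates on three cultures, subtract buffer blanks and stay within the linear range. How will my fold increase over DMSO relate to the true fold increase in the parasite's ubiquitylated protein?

Ubiquitin capture assays were built for ordinary cell lysates, where I can assume that the conjugates come from one cell type and that nothing in the extract obscures detection. Here I have one cell inside another, plus haemoglobin and haemozoin.

Could the host supply the rise? Red cells contain ubiquitin and proteasomes, and FK2 cannot tell the species apart. But mature red cells make no new protein and turn over little, whereas schizonts synthesise protein intensely and have consumed much of the host cytoplasm. With only 2% uninfected cells, I expect the parasite to dominate accumulation over an hour. A static host background would compress the ratio: if it were, illustratively, 10% of baseline, a true threefold rise would read 2.8-fold. It would need to approach half the baseline to turn that into twofold, which seems unlikely.

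Could the pigments quench the signal? They are equal across treatments and largely washed away before the europium is read, so I expect little effect on the ratio.

Your fold increase should therefore approximate the true increase in the parasite's capturable, mainly polyubiquitylated, protein, perhaps slightly underestimating it. Uninfected cells treated at the same haematocrit would give a useful estimate of the small host contribution.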